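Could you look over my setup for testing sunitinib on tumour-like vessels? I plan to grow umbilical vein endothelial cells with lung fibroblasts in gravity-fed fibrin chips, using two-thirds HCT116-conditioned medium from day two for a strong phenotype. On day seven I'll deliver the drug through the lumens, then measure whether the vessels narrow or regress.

Cut the conditioned medium to one-third. That still widens vessels by about half, and they stay open for dosing. From one-half upwards, networks become severely misshapen and perfuse erratically, and at two-thirds they often detach from the walls. Poor delivery could then pass for a weak drug.

The evidence for that limit is descriptive, so grow a few chips at zero, one-third and one-half, and check width and dextran flow on day seven. Test sunitinib at one-third if it perfuses consistently, and go lower if only the controls do.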